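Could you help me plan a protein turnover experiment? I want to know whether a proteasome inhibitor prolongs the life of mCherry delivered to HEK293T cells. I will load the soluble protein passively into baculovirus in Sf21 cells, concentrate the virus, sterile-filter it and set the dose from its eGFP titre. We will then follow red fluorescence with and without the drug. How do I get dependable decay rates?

Your decay rates depend on a strong starting signal, so the most useful change is to drop the filtration after concentration. In this system it severely reduces mCherry delivery while leaving the eGFP titre nearly intact. You could give an apparently correct dose and begin so near background that there is little decay to fit.

Clear the culture for 10 minutes at 4,000 × g and filter that dilute supernatant through 0.45 µm PVDF. Keep everything aseptic afterwards. Centrifuge for 90 minutes at 80,000 × g, then resuspend each pellet from 35–38 mL in 1 mL of ice-cold sterile PBS, pH 7.4.

Assess the stock by flow cytometry for mCherry at 4–8 hours as well as eGFP at 24 hours. For the chase, subtract the background of untreated cells, allow for dilution by cell division, and compare the fitted declines across independent repeats.

Load both arms from the same unfiltered concentrate, wash at the early red peak, and start the clock as you add drug or vehicle.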